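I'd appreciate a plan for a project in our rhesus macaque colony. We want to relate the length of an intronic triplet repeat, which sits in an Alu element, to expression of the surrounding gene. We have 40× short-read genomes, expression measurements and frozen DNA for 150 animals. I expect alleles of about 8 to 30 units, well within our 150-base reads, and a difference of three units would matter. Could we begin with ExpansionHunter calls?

You can, provided you check them before fitting anything. At the human FXN GAA repeat, which is also embedded in an Alu, short-read callers can mis-size longer normal alleles or miss them outright, even when they fit in a read. That makes it a risk at your locus, but the human error rate should not be assumed. ExpansionHunter can agree well with PCR at other repeats.

1. Decide how much error you can tolerate. It should be comfortably below three units.
2. Choose 12–24 animals, including expected long-allele carriers and apparent homozygotes. This choice matters most, since a missed allele makes a heterozygote look homozygous.
3. Size their repeats by calibrated capillary analysis.
4. Compare those sizes with the sequencing calls, using identical repeat boundaries. Count missed alleles separately, and calculate signed error as the sequencing count minus the capillary count.
5. If there is a constant offset, correct it and confirm the correction in fresh animals.

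Should the calls fail, retain the genomes for SNP haplotypes and measure the repeat with long-read amplicons. Run long-range PCR, check product sizes on a gel, and sequence the purified products by nanopore under a single basecalling model. About 3,000 reads through the repeat per animal is a reasonable starting target, with no established minimum. Call lengths with TRGT and review the reads, especially where the gel or haplotype disagrees. Compare a subset with capillary sizes before calling these counts exact, because deep sequencing can still be consistently off.

Let the pilot decide. If the short reads find both alleles and meet your tolerance, use them. If they lose alleles or err unpredictably, move all 150 animals to amplicons.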